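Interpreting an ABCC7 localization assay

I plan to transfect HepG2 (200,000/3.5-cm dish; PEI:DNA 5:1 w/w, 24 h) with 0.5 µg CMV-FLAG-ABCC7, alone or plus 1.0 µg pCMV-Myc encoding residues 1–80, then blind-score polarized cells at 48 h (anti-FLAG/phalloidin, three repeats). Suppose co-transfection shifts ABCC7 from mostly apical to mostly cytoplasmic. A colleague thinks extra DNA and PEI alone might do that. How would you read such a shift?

I would read the shift as probable interference by residues 1–80 with the apical localization of ABCC7. That fits the fragment competing for a partner that the full-length protein needs for delivery or retention, although it does not identify the partner or the step.

Your colleague is right that the load differs. DNA rises from 0.5 to 1.5 µg and PEI from 2.5 to 7.5 µg, or roughly 4 µg/ml if you use 2 ml of medium. However, both are within the ordinary range for a 3.5-cm dish. To explain your result, that dose would have to block apical delivery in most expressing cells while leaving their actin-lined vacuoles intact. PEI toxicity mainly shows up as rounding, detachment and fewer polarized cells. Because you score only cells that remain polarized, it should reduce the number you can count far more than it changes where ABCC7 sits in them.

A second CMV plasmid may also lower ABCC7 expression somewhat. That would make staining dimmer, but it works against the intracellular accumulation caused by overexpression. Neither effect is a likely source of a reproducible reversal from mostly apical to mostly cytoplasmic.

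Since you are still planning, add 1.0 µg of empty pCMV-Myc to the ABCC7-alone dishes, with PEI to match, so that the fragment is the only difference. I would expect those cells to stay mostly apical.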